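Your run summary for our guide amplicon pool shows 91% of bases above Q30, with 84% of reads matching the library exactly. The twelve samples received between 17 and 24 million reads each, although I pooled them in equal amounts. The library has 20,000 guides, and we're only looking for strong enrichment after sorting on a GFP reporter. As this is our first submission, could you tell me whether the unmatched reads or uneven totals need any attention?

Neither needs any attention. These are good numbers for a guide amplicon run, and you can go ahead with the analysis.

An exact match rate of 84% is normal. The remainder is usually a mixture of sequencing errors, oligo synthesis errors and a little empty vector, and a single wrong base is enough to fail an exact match. I'd keep exact matching, since allowing mismatches adds little and can count defective guides as functional ones.

The spread from 17 to 24 million reads is only about 1.4-fold, which is ordinary for an equal pool given small differences in quantification and clustering. Even your smallest sample has about 14 million matched reads, or roughly 700 per guide. That is comfortably above the usual 300 to 500, and more than you need for strong enrichment. Normalization handles the different totals, so there's no need to downsample or sequence more.

Put the raw counts into MAGeCK or a similar tool and compare each sorted sample with its matching unsorted input or opposite gate. Median normalization is usually fine, but if the sorted samples have many zero counts, use total counts or well-represented nontargeting controls. As you go, confirm that the unsorted samples, if included, contain nearly all the guides. Missing guides and skewed counts in a tightly sorted sample are expected.

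When ranking hits, favor genes with several guides enriched across replicates, since one guide with a huge count can come from a few cells that landed in the gate by chance. Retest your best candidates with two individual guides each by flow cytometry. For your next submission, the same preparation and pooling will do nicely.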